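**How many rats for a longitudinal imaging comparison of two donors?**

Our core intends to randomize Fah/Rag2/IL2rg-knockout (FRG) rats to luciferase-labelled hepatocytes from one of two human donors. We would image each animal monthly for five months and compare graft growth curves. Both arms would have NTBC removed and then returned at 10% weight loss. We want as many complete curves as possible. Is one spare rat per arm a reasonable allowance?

One spare won't come close. With that cycling, expect about two thirds of your curves to end in death before month five. Fix the regimen before choosing the group size.

Your rescue rule assumes that weight reports liver injury in time to act. These rats go into liver failure fast, and in those that become moribund, weight loss doesn't appear to keep pace with ALT and AST. That is an impression still awaiting measurement, but the poor survival is clear.

Treat both arms as follows:

1. Inject retrorsine, 30 mg/kg intraperitoneally, 14 days ahead of surgery to restrain host hepatocyte proliferation.
2. Seven days ahead, set drinking-water NTBC to 0.2 mg/L. After seven days, raise it to 5 mg/L for four. Repeat this eleven-day cycle throughout.
3. Transplant 2.5 million hepatocytes intraportally.
4. Verify the retrorsine effect in liver sections. Fewer host hepatocytes should be Ki67-positive than the 3% or so that cycling alone gives.

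Take particular care with step 2. A concentration of 0.05 mg/L is nearly equivalent to withdrawal in lethality, whereas 0.5 mg/L injures only mildly. Never postpone a bottle change to suit the imager, since nine-day injury phases kill around half the animals in six weeks. With no recovery phases, typical survival is about three weeks.

On this regimen most recipients last five months, though you should still allow for deaths and failed grafts. It works as a package. Retrorsine's own contribution hasn't been isolated, and fixed timing hasn't been shown to outperform a weight trigger at the same low dose.

Transfer beyond a single FRG line is also uncertain, so rehearse for two months in a few untransplanted rats. Weigh daily, measure ALT and AST as each phase ends, and set humane rescue criteria. Injury without early rescue means the schedule is tolerable, while a need for rescue means shortening injury phases to five days. Should weight follow the enzymes, try a low-dose weight trigger in a parallel pilot. Should enzymes spike at steady weight, run both donor arms on fixed dates.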